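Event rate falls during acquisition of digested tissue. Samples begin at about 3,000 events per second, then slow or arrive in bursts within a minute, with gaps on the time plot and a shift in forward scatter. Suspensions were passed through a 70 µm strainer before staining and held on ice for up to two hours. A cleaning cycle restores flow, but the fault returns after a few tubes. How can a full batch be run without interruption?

The likeliest cause is partial clogging, as DNA from dead cells makes the suspension clump again while it waits.

1. Filter each tube through 35 to 40 µm mesh immediately before acquisition.
2. Before staining, treat with DNase I (100 µg/ml, 15 minutes, room temperature) in medium containing magnesium and calcium, without EDTA.
3. Wash, then use calcium-free PBS with 1% BSA and 2 mM EDTA.
4. Dilute to 1 to 2 million cells per ml, and stagger staining to shorten the wait.
5. Start with a thorough clean and run water for 30 seconds between tubes.

If clogs persist, remove debris and dead cells with a density gradient. If beads also stutter after cleaning, check for air or a blocked sheath filter. Exclude unstable stretches from existing files with a time gate.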